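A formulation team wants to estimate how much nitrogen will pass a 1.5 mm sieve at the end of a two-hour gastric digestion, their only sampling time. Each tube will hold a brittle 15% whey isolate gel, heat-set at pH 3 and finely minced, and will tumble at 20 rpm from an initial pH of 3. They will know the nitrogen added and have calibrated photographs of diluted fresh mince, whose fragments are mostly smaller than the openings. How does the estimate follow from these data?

Begin with a nitrogen balance. Let M be the nitrogen in the fresh mince and R(t) the gel nitrogen that the sieve would retain at time t. Everything else, whether dissolved or in small particles, goes through. The fraction passing is therefore P(t) = 1 − R(t)/M.

The photographs describe separate fragments before digestion. When these are mostly finer than the mesh, the usual reading is that R is close to zero and P is close to one. That reading holds provided that little oversized material is present at the moment of sieving.

For this gel under tumbling, the condition fails from 30 to 90 minutes, when R is about a fifth of M. The retained material might be clumps that the diluted photographs miss, or it might be large single fragments that erode slowly. Anyone needing those times would have to sieve digests and measure the filtrate nitrogen.

The team, however, samples only at 120 minutes, and by then the mismatch has disappeared. Whatever causes the earlier retention, it doesn't enter their endpoint. The ordinary calculation applies, in four steps.

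1. Convert the fragment dimensions to millimetres using the image calibration.
2. Compare the sizes with the 1.5 mm opening, confirming that the batch is the usual fine mince.
3. Take R(120) as approximately zero, which gives P(120) of approximately one.
4. Multiply P(120) by the nitrogen added. A tube containing 100 mg of gel nitrogen is thus predicted to deliver about 100 mg, apart from any nitrogen contributed by enzyme and fluids.

This quantity describes what fits through the mesh. It doesn't say how far the protein has been hydrolysed, and it should not be extended back to earlier times. The team should go ahead with the photographs and report essentially complete passage, labelled as a prediction for two hours of tumbled digestion.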